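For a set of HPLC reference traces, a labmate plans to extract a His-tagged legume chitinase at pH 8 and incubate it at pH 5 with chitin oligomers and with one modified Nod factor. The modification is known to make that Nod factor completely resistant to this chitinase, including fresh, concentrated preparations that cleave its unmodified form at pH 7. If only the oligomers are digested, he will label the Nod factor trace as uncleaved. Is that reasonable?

Run the digest as planned and accept an intact Nod factor peak as a real negative for this substrate. Its modification already prevents cleavage by this enzyme, even under conditions in which the unmodified molecule is cut.

Caution is needed when a Nod factor's susceptibility is unknown. In that case, a pH 8 extraction and pH 5 assay can conceal cleavage despite successful oligomer hydrolysis, and it is worth comparing a fresh, neutralised pH 7.5 preparation and a pH 7 assay. Here there is no cleavage for those changes to uncover.

The ordinary controls are enough. He should incubate the Nod factor without enzyme to compare retention time and recovery, include an empty-vector sample to recognise background peaks, and keep the oligomer digest to show that active chitinase was added. The label should name the enzyme and the modified substrate, so that nobody reads it as a statement about all Nod factors.

With that label, he should use the routine preparation and record the compound as uncleaved.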